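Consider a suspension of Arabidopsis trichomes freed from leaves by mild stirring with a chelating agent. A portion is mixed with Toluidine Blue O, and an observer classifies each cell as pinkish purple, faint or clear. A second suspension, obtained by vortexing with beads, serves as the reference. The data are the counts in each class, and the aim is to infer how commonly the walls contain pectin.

Allow stirred cells about an hour of staining before counting. A cell looks positive only if it contains acidic polysaccharide and enough dye has reached it. Hence the observed fraction is F(t) = P × A(t), where P is the stainable fraction and A(t) is the share of those reached by time t. Vortexing brings A near one within five minutes, probably through wall damage, though this is unconfirmed. Stirring leaves A small then, mimicking pectin loss. F therefore estimates P only at its plateau, which you can locate by sampling at 5, 30, 60 and 120 minutes.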